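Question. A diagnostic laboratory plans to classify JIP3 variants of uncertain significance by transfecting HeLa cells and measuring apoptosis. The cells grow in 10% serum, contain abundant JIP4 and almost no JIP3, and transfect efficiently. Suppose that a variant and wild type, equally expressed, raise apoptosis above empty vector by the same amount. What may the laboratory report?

Model answer. The assay adds a protein to cells already stocked with a functional relative. In such a background even the normal version can be harmful, probably because their joint activity is excessive, so matching it is no evidence of safety.

In HeLa, wild-type JIP3 toxicity depends on JIP4, and can conceal the whole difference from the R578C variant. Other variants might be concealed likewise, and wrongly reported as benign.

The laboratory should report the result as inconclusive, because the paralog may be masking a toxic gain of function. It should retest vector, wild type and variant, each transfected 24 hours after either control or JIP4 siRNA. Depletion must be confirmed by blot, vector cells must stay healthy, and each reading should be normalised to vector with the same siRNA. A gain of toxicity is supported if knockdown abolishes killing by wild type but spares killing by the variant.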